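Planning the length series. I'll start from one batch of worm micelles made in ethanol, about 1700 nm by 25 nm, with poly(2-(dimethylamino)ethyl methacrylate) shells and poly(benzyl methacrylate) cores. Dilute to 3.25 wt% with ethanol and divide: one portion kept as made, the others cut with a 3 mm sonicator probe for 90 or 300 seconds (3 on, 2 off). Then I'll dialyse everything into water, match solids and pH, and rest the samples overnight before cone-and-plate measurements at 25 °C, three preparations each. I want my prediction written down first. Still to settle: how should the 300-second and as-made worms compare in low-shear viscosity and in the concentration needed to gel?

The poly(benzyl methacrylate) cores are glassy in water at 25 °C, with a glass transition of roughly 55 °C. Surfactant worms would rejoin after cutting, but these cannot readily exchange chains or fuse, so the length differences should survive dialysis and the overnight rest. Sonication should shorten them while leaving the width near 25 nm. The as-made worms have an aspect ratio of about 68, and shorter fragments will make fewer contacts each and reorient faster at the same solids content.

My prediction is that the 300-second worms will have a lower low-shear viscosity and need a higher concentration to gel, with the threshold scaling roughly inversely with length. The 90-second sample should fall between them.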